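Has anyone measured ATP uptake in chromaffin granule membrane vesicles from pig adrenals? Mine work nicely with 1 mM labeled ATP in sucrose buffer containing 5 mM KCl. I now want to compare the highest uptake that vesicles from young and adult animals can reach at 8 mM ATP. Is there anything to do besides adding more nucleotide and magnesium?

Best answer: Titrate chloride again at 8 mM ATP. The optimum climbs with ATP, so your 5 mM could leave transport underactivated. Try 0, 5, 10, 15, 20, 30 and 50 mM for each age group, subtract concanamycin blanks, and compare the peaks. Expect them around 10 to 20 mM, although that guess comes from cattle and needs confirming in pigs. Don't simply add plenty, because excess chloride shuts uptake down even while most membrane potential remains. Balance salts with acetate, and avoid phosphate, sulfate and phosphoenolpyruvate, which are all inhibitors.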